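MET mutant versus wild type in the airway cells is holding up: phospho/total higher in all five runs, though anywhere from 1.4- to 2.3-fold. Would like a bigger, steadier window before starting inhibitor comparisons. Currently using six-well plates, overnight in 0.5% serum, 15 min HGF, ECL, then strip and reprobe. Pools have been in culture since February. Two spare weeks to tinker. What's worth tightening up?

I'd change the detection first, since ECL saturation and uneven stripping could explain much of that spread. Five out of five suggests the effect is real. Use two-colour fluorescence for pTyr1234/1235 and total MET, with antibodies from different hosts, or parallel gels if you only have ECL. Load a dilution series of about 2.5 to 40 µg to find the linear range, and quantify the mature 145 kDa band. If you have leftover lysates, rerun all five together: if the ratios converge, the scatter came from blotting.

For a bigger window, your best bet is less HGF, because saturating ligand lets wild type catch up. Try 0, 2, 10 and 50 ng/mL at 15 minutes, then 5, 15, 30, 60 and 120 minutes at the best dose. Kinase-domain mutants may separate best with little or no ligand. Exon 14 or Y1003 mutants tend to separate late, and also need phospho normalised to loading, since dividing by total MET hides receptor persistence.

Thaw early vials of both pools now, if you have them, as expression can drift over months. Check mycoplasma and surface MET, and use matched passages. If expression differs substantially, sort for matched levels.

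Keep the six-well plates, but seed by count for 70 to 80% confluence and fix the starvation time. Use single-use HGF aliquots, stagger additions and lyse on ice with fresh vanadate. If wild-type background is high, try finishing the starvation with two to four hours serum-free.

Spend week one on detection, dose and timing, and week two on three independent runs with the fresh cells and a common reference lysate. If it settles at a steady 1.7-fold, go ahead. Inhibitor curves are normalised to each line's own vehicle control, so the range between vehicle and full inhibition matters more than the gap between mutant and wild type.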